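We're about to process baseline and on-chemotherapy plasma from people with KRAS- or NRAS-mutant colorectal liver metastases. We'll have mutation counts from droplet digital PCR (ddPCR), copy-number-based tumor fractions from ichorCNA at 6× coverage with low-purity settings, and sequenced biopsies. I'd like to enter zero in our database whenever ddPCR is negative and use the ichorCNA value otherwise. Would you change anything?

I'd change both rules. Some ddPCR-negative plasma from patients like yours scores over 5% by ichorCNA, and your zeros would probably erase real tumor DNA. Low scores need care too. Even at your depth and settings, they bottom out near 5% in some datasets, though many others show no such plateau.

Start with a calibration batch of known low-burden patients and a few healthy donors withheld from the reference panel. Donors alone can understate the floor. Plot the scores against positive ddPCR allele fractions and zoom in below 5%. If they level off, enter values at that level as unquantifiable. Otherwise, keep the low values, without equating zero with freedom from tumor.

At both visits, follow up negatives scoring well above that floor. Repeat with more DNA when exp(−300 × ng tested × expected allele fraction), the probability of sampling no mutant molecule, is appreciable. Then check the plasma for the biopsy's gains and losses or a second mutation. Enter "ddPCR miss supported" when you find them and "unresolved" when you don't.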